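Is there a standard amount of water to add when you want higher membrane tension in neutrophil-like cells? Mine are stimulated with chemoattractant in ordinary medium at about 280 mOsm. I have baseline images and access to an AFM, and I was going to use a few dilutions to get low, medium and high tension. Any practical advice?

**Best answer:** Cells buffer moderate osmotic shocks, so graded dilutions need not give graded tensions. Stimulated HL-60 cells can keep both their tether force and their polarity at 140 mOsm. At 70 mOsm, expect force to climb by about half and polarity to disappear. Your three conditions could therefore be mechanically alike.

Find the effective range first:

1. Prepare doses spanning one to three volumes of added water, with chemoattractant held constant.
2. Watch the leading edges. If they persist, the cells are probably still compensating.
3. Pull tethers from individual cells before dilution and again about five minutes later. Touch with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm and hold.
4. Read the force step at breakage, keeping only single tethers that break within 15 seconds.
5. Start from the weakest dilution that repeatably increases force in the same cell.

Don't take those osmolarities on trust. Reports from different groups conflict, and small or brief rises at 140 mOsm remain possible, so run this check with your medium and timing.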